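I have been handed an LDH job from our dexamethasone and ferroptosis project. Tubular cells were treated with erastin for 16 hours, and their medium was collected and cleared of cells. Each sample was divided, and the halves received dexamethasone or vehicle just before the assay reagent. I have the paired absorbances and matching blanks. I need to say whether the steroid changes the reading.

Do I need later harvests? I would if living cells had received the steroid, because early sensitization to erastin can give way to protection, apparently as ferritin induction and lower iron outweigh glutathione loss. Here it went into cell-free medium, where no ferritin can be induced. This is an ordinary assay interference check, and one harvest will do. I will subtract the blanks, confirm that readings are in the linear range, calculate paired steroid-to-vehicle ratios, and compare their geometric mean and confidence interval with our assay tolerance.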